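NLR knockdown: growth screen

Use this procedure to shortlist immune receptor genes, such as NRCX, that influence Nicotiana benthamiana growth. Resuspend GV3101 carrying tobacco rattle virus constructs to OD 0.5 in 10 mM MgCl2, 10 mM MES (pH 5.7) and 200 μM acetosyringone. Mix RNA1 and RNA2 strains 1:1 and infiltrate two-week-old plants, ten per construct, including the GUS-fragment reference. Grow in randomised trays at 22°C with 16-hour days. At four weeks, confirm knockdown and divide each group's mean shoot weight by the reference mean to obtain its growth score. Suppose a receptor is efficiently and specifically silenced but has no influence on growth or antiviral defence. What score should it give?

Let's write the score as a fraction, with the mean shoot weight of the receptor-silenced plants on top and that of the GUS-fragment plants underneath. Then we ask what differs between them, apart from the missing receptor.

Our first concern is that Agrobacterium and tobacco rattle virus can themselves slow the growth of young plants. Against untreated plants, that could look like a substantial growth phenotype. Here, though, both groups receive the same bacteria, buffer and virus at the same age, and both mount a silencing response. That burden appears above and below the line, so it cancels. We are also told that the receptor has no role in antiviral defence, so losing it should not make the infection worse.

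Next we ask whether the reference virus is a fair match. An empty RNA2 vector can cause harsher symptoms than one carrying an insert, which would shrink our denominator and make a neutral knockdown seem to promote growth. But our reference carries a GUS fragment, giving it a comparable insert with no intended plant target. Fragments can still differ somewhat in stability or their effect on viral accumulation. To produce a score of 1.25, however, that difference alone would have to leave the reference plants 20% lighter, and nothing here suggests such a mismatch. The knockdown is specific by assumption, and the randomised trays share the same growing conditions.

So we expect the two means to be about equal, giving a growth score of about 1.0, with ordinary plant-to-plant scatter. Both groups may be smaller than uninfected plants, but this receptor would correctly stay off our shortlist.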